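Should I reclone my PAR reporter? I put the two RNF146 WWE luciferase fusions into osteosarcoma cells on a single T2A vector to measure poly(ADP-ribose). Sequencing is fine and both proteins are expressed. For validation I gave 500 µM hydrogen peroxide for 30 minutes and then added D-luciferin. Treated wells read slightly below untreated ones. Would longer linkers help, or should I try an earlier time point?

Calling this a failed construct, or deciding that the PAR has already decayed, would misread your plate. You used about ten times too much peroxide for this reporter. Its output increases between about 12.5 and 50 µM, and higher concentrations suppress it even while PAR persists. Oxidative interference with luciferase is suspected but unproven.

Leave the linkers and timing alone and repeat at 50 µM, or 25 µM for extra margin. Better still, find your own peak with a twofold series spanning about 3–200 µM, since the limit may vary between cultures. Use around eight wells per dose, treat for 30 minutes, and read four minutes after replacing the medium with medium containing 150 µg/mL D-luciferin.

If possible, include the same vector with R163A in the WWE domain of the N-terminal fragment, which prevents PAR binding. Calculate treated mean over vehicle mean separately for each construct. Real PAR lifts the sensor alone, while interference pulls both down.

Don't worry if a blot is blank at these low doses, because blots are much less sensitive.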